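Ammonium chloride, which neutralises acidic compartments in cells, can sharply cut a virus's yield when added midway through replication, yet leave it normal when present all along. Possibly the cells compensate, or possibly the sudden pH change does the harm. What I take from this reading is that a system can look indifferent to a treatment it has been living with, while remaining very sensitive to its abrupt arrival.

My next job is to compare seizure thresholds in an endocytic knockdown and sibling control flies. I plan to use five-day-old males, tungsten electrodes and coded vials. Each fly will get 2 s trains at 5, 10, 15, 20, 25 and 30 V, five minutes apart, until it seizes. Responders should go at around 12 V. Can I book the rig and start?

None of my flies would meet a strong stimulus unprepared. My ladder resembles the drug that is there all along, and I have nothing equivalent to the sudden addition. I assume no common mechanism, but the error would run the same way: I would underestimate sensitivity, and might call the knockdown resistant.

In flies, weak trains can apparently suppress later seizures, unequally across genotypes, and five minutes' rest doesn't prevent it. I therefore can't enter non-responders as "above 30 V". Before booking, I'll randomise half of each genotype to just 20, 25 and 30 V, and make the fraction seizing my main outcome, compared within each schedule. If resistance appears only from the low start, I'll suspect stimulation history. If it appears from both, I have support for lower baseline susceptibility.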